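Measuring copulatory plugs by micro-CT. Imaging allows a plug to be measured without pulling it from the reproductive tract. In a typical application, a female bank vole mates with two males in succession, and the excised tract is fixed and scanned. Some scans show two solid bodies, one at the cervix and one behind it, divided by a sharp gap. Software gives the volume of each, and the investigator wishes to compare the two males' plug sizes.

A physical gap in a plug need not be a boundary between ejaculates. The cervical body can contain both males' secretions, and the rear body only a portion of the second male's. Volumes therefore identify individual contributions no better than weights do.

Report each body's position and volume, and the total, but treat both males' plug sizes as missing and state how many scans were excluded. Compare the males by scanning plugs from single matings, allowing at least a week's recovery, or use seminal vesicle mass after verifying that it predicts single-male plug size.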